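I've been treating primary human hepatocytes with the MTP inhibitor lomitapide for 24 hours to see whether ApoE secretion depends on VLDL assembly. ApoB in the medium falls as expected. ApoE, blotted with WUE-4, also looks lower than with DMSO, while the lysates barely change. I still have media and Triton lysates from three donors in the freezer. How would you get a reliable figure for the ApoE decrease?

First establish whether there is a decrease. MTP inhibition can make primary hepatocytes release more heavily sialylated ApoE, which WUE-4 detects poorly even on a denaturing blot. Unchanged secretion could give you exactly those fainter lanes.

The essential step is to split every medium and lysate, including the DMSO controls, for a neuraminidase digest and a mock incubation. Use a broad-specificity enzyme, start with an hour at 37°C, and add sample buffer only afterward. Load the pairs next to each other and sum all ApoE bands per lane.

For each sample, calculate the gain G as digested over mock signal. Then, for each donor, corrected ratio = mock lomitapide/DMSO ratio × G(lomitapide)/G(DMSO). If the drug doubles the gain, an apparent halving means no change.

Verify that the upper bands disappear, more enzyme brings no further increase, enzyme alone gives no band, and exposures remain linear. The evidence behind this is modest, so back up an important result with peptide mass spectrometry. Any remaining decrease could also reflect greater reuptake or degradation.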